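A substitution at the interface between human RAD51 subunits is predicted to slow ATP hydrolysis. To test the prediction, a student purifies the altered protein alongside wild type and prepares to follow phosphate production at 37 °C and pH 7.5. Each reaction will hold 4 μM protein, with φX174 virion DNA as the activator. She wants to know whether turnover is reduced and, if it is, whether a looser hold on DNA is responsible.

Most people would begin by flooding both proteins with DNA so that no subunit is left unbound. This can handicap the control. Wild-type hydrolysis passes through a maximum as ssDNA is added, and on the far side it can sink to the rate of a variant that is really almost twofold slower.

The student should instead work around 3 nucleotides per protomer, or 12 μM nucleotides. She should give each protein 0, 4, 8, 12, 16, 24, 40 and 120 μM nucleotides with 1 mM ATP, recording absolute rates throughout.

The location of each peak addresses her binding question. An unshifted but lower peak, which more DNA fails to raise, counts against a looser hold. A shift to the right suggests defective binding or assembly, and calls for fresh concentration measurements and a separate binding experiment. If the peaks align, she should vary ATP at that ratio to obtain kcat and Km.

How often excess DNA conceals defects is uncertain. Comparing her peak rates with her 120 μM rates will show whether it does here.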